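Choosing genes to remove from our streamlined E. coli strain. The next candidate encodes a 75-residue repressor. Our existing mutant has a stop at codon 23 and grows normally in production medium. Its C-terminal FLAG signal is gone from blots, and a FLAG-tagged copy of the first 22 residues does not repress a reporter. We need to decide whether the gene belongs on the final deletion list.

1. Compare the exact, untagged stop allele with an allele that makes no peptide before listing the gene. The first 22 residues might repress fully on their own yet fail with FLAG attached. The blot cannot see them, so deletion could remove a function the mutant still has.
2. Build that null by deleting the coding region while sparing overlapping genes. A stop at codon 2 preserves the RNA better, but check for downstream in-frame starts, which could supply shorter proteins.
3. Measure normalized reporter signals for wild type, mutant, null and empty control together, so that they share a scale.
4. Calculate (null − mutant)/(null − wild type). A value near zero supports lost repression, while one or more indicates retention.
5. Grow the null in production medium, because it represents the planned strain. If it grows normally, list the gene for those conditions. If only the null struggles, keep the gene and test rescue with the untagged fragment.

The evidence for this precaution is narrow, so let these checks decide each case.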